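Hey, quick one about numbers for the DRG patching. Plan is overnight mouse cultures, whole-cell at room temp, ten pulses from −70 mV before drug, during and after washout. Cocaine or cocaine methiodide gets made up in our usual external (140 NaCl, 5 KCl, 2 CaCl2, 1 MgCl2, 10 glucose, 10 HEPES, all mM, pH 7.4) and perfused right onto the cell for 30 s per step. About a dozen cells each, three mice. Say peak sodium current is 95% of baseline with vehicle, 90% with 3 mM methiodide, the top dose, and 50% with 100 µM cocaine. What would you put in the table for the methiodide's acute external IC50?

Let's put the numbers up first. We have 90% remaining against 95% with vehicle, so about 5% inhibition at 3 mM. To hide an IC50 in that range, something would have to erase about tenfold more block than we see.

Could our external solution do that? HEPES at 10 mM has no appreciable tendency to bind a quaternary ammonium compound, and the methiodide's charge is permanent, so buffering doesn't change it. The ester groups can hydrolyse, but too slowly at room temperature and pH 7.4 to remove most of a freshly made solution. Cocaine also works in the same buffer, showing that delivery and the pulse protocol can reveal block.

Then we have the counterion. Iodide reaching a bare silver/silver chloride reference can shift our voltage and change channel availability. But we're applying it locally and briefly, an agar bridge removes the issue, and an offset would have to nearly cancel substantial block to leave us so close to vehicle. Steady holding current and unchanged current kinetics would settle that from the existing traces.

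So we write “>3 mM”, with a footnote giving about 5% vehicle-corrected inhibition at the highest concentration tested, applied externally for 30 s from −70 mV. We shouldn't extrapolate a fitted value. With cocaine's IC50 near 100 µM, the methiodide is more than roughly 30-fold weaker under these conditions, as expected for a permanently charged compound with poor access to the inner pore.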